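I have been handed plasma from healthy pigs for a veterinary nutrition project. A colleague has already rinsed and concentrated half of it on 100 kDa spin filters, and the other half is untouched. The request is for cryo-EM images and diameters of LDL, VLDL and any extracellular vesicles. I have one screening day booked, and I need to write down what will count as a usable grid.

My instinct is to look for plentiful LDL, but abundance will not make it visible. Pig plasma also contains immunoglobulins, fibrinogen and albumin, and rinsing on that filter leaves much of the protein behind. Projected through the ice, it should obscure LDL while sparing the larger VLDL. Requiring crisp LDL would make me discard good grids.

I will pass thin vitreous ice with discernible filled spheres around 30–80 nm, however granular the background. Shapes of 18–25 nm go down as putative LDL. I expect small vesicles only occasionally, so I will not require them.

I will split the untouched plasma. One portion goes through a 35 nm size exclusion column for clearer VLDL and vesicles. Since that also depletes LDL, the other goes to a pilot density ultracentrifugation for LDL sizing.

The evidence for masking is qualitative, and I have not confirmed it in pigs. I will image equal amounts of isolated LDL in buffer and in the rinsed plasma, then use my own pilot counts to set image numbers.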